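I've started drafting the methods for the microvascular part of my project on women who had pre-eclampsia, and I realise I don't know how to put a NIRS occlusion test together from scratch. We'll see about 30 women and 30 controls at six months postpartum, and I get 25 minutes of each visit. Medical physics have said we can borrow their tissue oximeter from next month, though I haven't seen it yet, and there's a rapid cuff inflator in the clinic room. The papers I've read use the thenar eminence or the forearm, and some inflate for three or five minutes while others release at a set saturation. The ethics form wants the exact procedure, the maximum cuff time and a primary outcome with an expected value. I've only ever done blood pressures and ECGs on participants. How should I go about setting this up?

I'd use the forearm with a fixed five-minute occlusion, which is widely used and gives ethics a definite maximum. The thenar is better if forearm fat is thick. Releasing at 40% saturation helps equalise the stimulus but makes cuff time variable, and can take over seven minutes on the forearm with a time-domain oximeter.

See the oximeter before submitting, and ask for its model and whether it's continuous-wave or time-domain. Check that its probe suits muscle and that it exports StO2 at least every two seconds with little smoothing, since recovery takes only seconds.

Allow five minutes for setup and blood pressure on the other arm, eight resting supine, two of baseline, five occluded and five recovering. Tape the probe over the flexors, 5 cm below the elbow crease, and cover it from light. Rapidly inflate an upper arm cuff to 50 mmHg above systolic (at least 200), marking inflation and release and checking that the pulse disappears. Ask women to avoid caffeine that day, and record skinfold thickness, antihypertensives and breastfeeding. Tell ethics about tingling, aching and occasional bruising, and that you'll deflate on request.

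Make the primary outcome the recovery slope over the first ten seconds. This depends strongly on the instrument, and can be around 1 percentage point per second on a time-domain system but two or three times that on some continuous-wave monitors, so take your mean and SD from a paper using the same device, site and cuff time. Thirty per group detects about 0.74 SD with 80% power. Practise on five to ten colleagues, twice each, to check your technique and expected value before your first participant.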